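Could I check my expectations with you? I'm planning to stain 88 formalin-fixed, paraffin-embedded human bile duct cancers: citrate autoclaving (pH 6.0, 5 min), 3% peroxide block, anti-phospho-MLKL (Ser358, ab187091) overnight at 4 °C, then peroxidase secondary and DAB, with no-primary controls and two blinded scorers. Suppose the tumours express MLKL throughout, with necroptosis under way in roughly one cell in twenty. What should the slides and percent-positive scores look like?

If I imagine these scores coming out wrong despite clean controls, I first suspect the primary antibody, since omitting it says nothing about what it binds. With MLKL in every tumour cell, appreciable recognition of the unphosphorylated protein would turn whole tumours brown. But this is a phospho-specific monoclonal suited to human paraffin sections, so I think that unlikely at a properly titrated dilution. A phosphatase-treated adjacent section would check it.

I could also be misled by phosphate loss before fixation, which would leave both the test slide and its control blank. Slowly fixed centres of large resections may stain weakly, but erasing the signal across the series would require consistently poor handling, and nothing here suggests that. Citrate autoclaving is a reasonable retrieval method, and a fixed pellet of necroptotic human cells would confirm that the staining works.

Could bile pigment or residual peroxidase inflate such a small percentage? Either could look brown, but both would appear on the no-primary slides, so I would expect the scorers to recognise them.

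I therefore expect mostly unstained tumour with scattered single cells or small clusters showing brown, often granular cytoplasmic and membrane staining. Scores should centre around 5% of tumour cells, perhaps somewhat lower through epitope loss, with variation between fields and tumours. The antibody marks activated MLKL, so widespread expression of the protein should not produce widespread staining. I would count representative fields and record actual percentages, since a conventional 10% cutoff would label most of these tumours negative.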